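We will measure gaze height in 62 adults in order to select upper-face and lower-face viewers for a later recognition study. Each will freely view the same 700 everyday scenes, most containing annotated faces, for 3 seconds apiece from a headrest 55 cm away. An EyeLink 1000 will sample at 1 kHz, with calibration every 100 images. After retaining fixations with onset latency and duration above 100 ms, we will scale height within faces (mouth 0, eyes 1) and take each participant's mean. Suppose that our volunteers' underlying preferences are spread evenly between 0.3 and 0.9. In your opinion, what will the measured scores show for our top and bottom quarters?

Selecting extreme quarters invites regression to the mean if scores partly reflect image-to-image noise, so the size of that noise matters. Your preferences have a between-person standard deviation of about 0.17. If height varies by roughly 0.5 between images and each person fixates faces in about 500 scenes, the standard error of their mean is only about 0.02. Sampling noise would then contribute around 2% of the score variance, enough only to swap a few people near the cutoffs.

The quarters will therefore be clearly separated and reflect consistent viewing habits. Expect the bottom 15 or 16 participants to average about 0.38, nearer the mouth, and the top group about 0.82, just below the eyes.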